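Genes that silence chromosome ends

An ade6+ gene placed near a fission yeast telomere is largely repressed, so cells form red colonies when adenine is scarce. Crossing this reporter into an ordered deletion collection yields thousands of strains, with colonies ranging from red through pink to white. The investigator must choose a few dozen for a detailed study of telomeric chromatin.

Pin the collection on adenine-free medium and classify growth as strong, intermediate, slightly above wild type or wild type. Take the first two classes entire, with no colour requirement or quota. Both readouts reveal severe defects, but pinkness is a poor guide to partial ones. With a centromeric reporter, intermediate growth is roughly fourfold richer in known silencing genes than intermediate colour. Evidence is limited to that site, so at a telomere, compare the fraction of known genes in each class of both readouts before committing.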